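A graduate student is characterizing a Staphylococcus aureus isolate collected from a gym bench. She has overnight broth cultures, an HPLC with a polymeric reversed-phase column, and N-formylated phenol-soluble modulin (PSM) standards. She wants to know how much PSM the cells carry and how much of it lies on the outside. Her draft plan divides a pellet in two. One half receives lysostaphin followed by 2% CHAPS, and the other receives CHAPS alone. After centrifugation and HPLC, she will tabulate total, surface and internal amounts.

Measure surface PSM by washing intact cells, and drop the total and internal columns from the table.

**Question 1. Why can the digested half not supply a total?**

A cleared lysate can contain less PSM than an intact-cell wash, even though it contains more protein. PSMs are amphipathic and may adsorb to released proteins or lipids that are then spun away, although this explanation is untested. Subtracting the wash could therefore give a negative internal amount, and even a positive difference would not establish what was inside.

**Question 2. How should she obtain the surface value?**

She should pellet 5 ml of culture and analyze the medium separately, since it usually holds most of the recovered PSM. She vortexes the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, which causes little column damage, although 2% CHAPS also works. After spinning at about 20,000g for 5 minutes, she dries the supernatant, extracts it with 1 ml of 40% acetonitrile, and centrifuges again. She dries 800 µl, redissolves it in 300 µl of water, clarifies it, and injects 100 µl.

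The column runs at 1 ml/min with 0.1% trifluoroacetic acid and detection at 215 nm. A hold at 50% acetonitrile for about 32 minutes separates PSMα1 from δ-toxin, and an 18-minute ramp to 90% follows. She calibrates each peak against its standard and divides the mass by 5 ml × 0.8 × 1/3, or 1.33 ml.

**Question 3. How can she check this for her isolate?**

On SDS-PAGE at equal cell equivalents, the wash should show fewer bands than a lysate. Evidence for the loss is limited to one strain, so she should measure its size herself. She can process intact and lysed portions with and without a known peptide spike added before centrifugation. Recovery equals (spiked result − unspiked result) / amount added. Re-extracting the debris with guanidine may locate missing peptide.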